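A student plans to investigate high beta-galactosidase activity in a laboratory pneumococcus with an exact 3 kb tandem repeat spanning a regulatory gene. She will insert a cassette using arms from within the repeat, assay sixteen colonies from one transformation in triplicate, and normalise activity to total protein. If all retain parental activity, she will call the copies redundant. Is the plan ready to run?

Differences in culture density are the familiar objection, but normalising to protein deals with them. The weak point is an inference about two targets drawn from a procedure that needs to hit only one. Equal opportunity on paper does not ensure equal representation among the products, and repeated measurement cannot supply a class that was never collected.

Here, all sixteen colonies might carry the cassette in the first copy, and several might be siblings. If the second copy drives the high activity, her 48 assays will agree closely while leaving the responsible gene untested.

Knockouts of identical tandem copies can indeed be recovered at very different rates, and the important copy may never turn up. This behaviour is unexplained and documented at just one locus, so she must measure the ratio at hers. Until then, parental activity is no demonstration of redundancy, and the plan is not ready.

She should collect about a dozen clones from independent transformations and run two PCRs on each. Both use a primer beyond the insertion site. Its partner lies outside the duplication for the first copy, and across the junction for the second. She should also confirm that the repeat persists. If both mutants appear, she can compare them. Otherwise, she should examine the missing copy indirectly, comparing reporters with no promoter, the native promoter, and the junction plus that promoter, while checking that the reporter strains grow equally well.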